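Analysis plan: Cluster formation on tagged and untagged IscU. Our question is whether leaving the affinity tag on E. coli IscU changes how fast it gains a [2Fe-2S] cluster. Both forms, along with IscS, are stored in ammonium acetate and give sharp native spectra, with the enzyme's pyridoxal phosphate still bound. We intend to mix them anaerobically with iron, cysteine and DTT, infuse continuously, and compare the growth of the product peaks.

The stocks are in ammonium acetate, which would become the reaction medium and inhibit assembly. Sharp peaks and bound cofactor do not establish that IscS is turning over well, and a restricted sulfur supply could conceal an effect of the tag. All three proteins will be transferred into oxygen-free 200 mM ammonium formate at pH 8.0.

Each reaction will contain 10 µM zinc-depleted IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, with 0.2 µM IscS added last.

Our first measurement will be anaerobic circular dichroism, since even formate supports slower assembly than a conventional buffer. Both IscU forms will be assayed in formate and in 50 mM Tris with 150 mM NaCl at pH 8.0. We will calculate fractional inhibition as 1 − (initial formate slope/initial Tris slope) and confirm that any tag effect runs in the same direction in both.

Only then will we interpret the infusions, allowing for dead time and comparing the cluster-bound share of IscU signal with the optical trace. The outcome will be a tagged-to-untagged rate ratio in formate, with no claim about cellular rates.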